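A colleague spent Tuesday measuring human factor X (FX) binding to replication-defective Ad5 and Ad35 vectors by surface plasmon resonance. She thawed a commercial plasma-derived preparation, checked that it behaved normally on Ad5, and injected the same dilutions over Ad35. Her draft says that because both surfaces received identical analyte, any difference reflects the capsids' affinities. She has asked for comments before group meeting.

That conclusion is premature. Plasma FX can contain active factor Xa, which interferes with only certain adenovirus types, so normal Ad5 curves cannot vouch for Ad35. Incubate the stock with 125 µM GGACK, an irreversible Xa inhibitor, for 30 minutes on ice, then dialyze into calcium-containing HEPES saline. Remeasure its concentration and repeat both vectors on new surfaces, because any proteolytic damage would persist. The concern rests on bench experience, and the error's size and direction are unknown. Running mock-treated FX on separate fresh surfaces would show whether it matters here.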